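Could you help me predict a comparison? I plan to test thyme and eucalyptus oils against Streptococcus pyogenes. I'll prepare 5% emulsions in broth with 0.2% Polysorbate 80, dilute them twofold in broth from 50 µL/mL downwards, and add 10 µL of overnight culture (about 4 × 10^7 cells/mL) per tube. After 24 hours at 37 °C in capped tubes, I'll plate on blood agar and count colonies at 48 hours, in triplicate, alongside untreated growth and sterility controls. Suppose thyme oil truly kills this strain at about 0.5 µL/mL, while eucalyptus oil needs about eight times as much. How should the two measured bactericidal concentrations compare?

Essential oils barely dissolve in water, so Polysorbate 80 holds them as fine droplets, from which their components pass into the broth and bacterial membranes. Thyme oil is usually rich in thymol or carvacrol, phenols that disrupt membranes at much lower concentrations than the 1,8-cineole that dominates most eucalyptus oils. Capping the tubes limits the loss of these volatile compounds.

Because the emulsifier is a surfactant, it is reasonable to wonder whether it contributes to the killing. However, you are diluting in plain broth, so it falls in step with the oil. It starts at 0.2%, but is only about 0.025% near the eucalyptus endpoint and 0.003% near the thyme endpoint. Polysorbate 80 is mild, and those amounts should not kill streptococci in rich broth. To create a false endpoint, it would have to deliver something approaching a thousandfold kill, so it will not account for your result.

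Your series runs 50, 25, 12.5, 6.25, 3.13, 1.56, 0.78, 0.39 and 0.20 µL/mL. Each tube receives about 4 × 10^5 cells, and the bactericidal concentration is conventionally the lowest that kills at least 99.9% of them. In a 1 mL tube, for example, that means no more than about 40 colonies from a 100 µL sample.

If thyme oil needs 0.5 µL/mL, the 0.39 tube falls just short and the first bactericidal tube should be 0.78 µL/mL. Eucalyptus oil needs about 4 µL/mL, so 3.13 falls short and the first bactericidal tube should be 6.25 µL/mL. Both readings are rounded upwards by the same factor, which preserves their ratio.

You should therefore measure a bactericidal concentration about eight times lower for thyme than for eucalyptus, a gap of three tubes. Individual replicates may shift by one dilution, but thyme should be clearly the more potent oil.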